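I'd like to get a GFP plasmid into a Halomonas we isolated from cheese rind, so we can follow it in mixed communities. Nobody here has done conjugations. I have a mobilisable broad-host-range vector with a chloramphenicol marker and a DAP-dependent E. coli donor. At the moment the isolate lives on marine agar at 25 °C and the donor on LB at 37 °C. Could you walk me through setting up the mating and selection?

I'd do an overnight spot mating at 30 °C on LB agar with 2% total NaCl and 0.3 mM DAP. First check that both partners grow on it, since Halomonas often needs more NaCl in LB than in marine media. If yours struggles, try 4, 6 and 8% and use the lowest that works, as high salt inhibits the donor. If no level suits both, mate on marine agar with DAP. Also plate the isolate on marine agar with 5, 10, 25 and 50 µg/mL chloramphenicol to find the lowest concentration that stops a heavy inoculum.

Grow the donor at 37 °C in LB with DAP and 25 µg/mL chloramphenicol, and the isolate in marine broth at 25 °C, both to late exponential phase. Gently wash 1 mL of each twice in antibiotic-free mating broth, combine, pellet and resuspend in 50 µL. Spot this onto a dry mating plate, with each partner spotted alone as a control.

Next day, scrape each spot into 1 mL of marine broth and wash away the DAP. Spread 100 µL of neat, tenfold and hundredfold dilutions on chloramphenicol marine agar without DAP, which stops the donor growing. Allow three to five days at 25 °C. Both controls should stay blank.

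Restreak colonies twice, confirm by fluorescence and PCR, and freeze stocks. If you get none, try donor to recipient ratios of 3:1 and 1:3, or mate for longer at 25 °C. Before the community experiments, check plasmid retention without antibiotic, and switch to chromosomal mini-Tn7 tagging if it's lost quickly.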